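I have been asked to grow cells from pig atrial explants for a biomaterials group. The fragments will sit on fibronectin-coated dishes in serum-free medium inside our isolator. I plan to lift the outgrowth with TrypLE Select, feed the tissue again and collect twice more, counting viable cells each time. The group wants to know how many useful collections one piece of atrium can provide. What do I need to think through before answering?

Each count will come from cells that both left the tissue and held on to the dish, so a low count need not mean spent tissue. Human atrial explants grown serum-free on fibronectin in an isolator give a normal first harvest and then very little, even though cells can still be emerging. The enzyme probably removes the coating.

If my repeat yields hold up, I will just refeed. If they fall, I will divide the next specimen equally among replicate dishes. After the first collection, half will get 10 µg/mL fibronectin in saline for 30 minutes, followed by complete serum-free medium in its place. The rest will get medium alone. I will harvest them all after the same interval and compare viable counts.

Is that sure to work? For the human explants in an isolator, I can rely on recoating for a robust second harvest. For pig tissue it is only worth a try, hence the comparison. I will run it before telling the group that their tissue is good for just one collection.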